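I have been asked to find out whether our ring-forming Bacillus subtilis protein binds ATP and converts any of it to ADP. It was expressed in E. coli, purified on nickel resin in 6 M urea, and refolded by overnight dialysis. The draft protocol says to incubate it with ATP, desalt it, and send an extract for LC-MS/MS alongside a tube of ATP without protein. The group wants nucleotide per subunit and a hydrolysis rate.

A quick subtraction would credit my incubation with any nucleotide the protein brought from E. coli, inflating binding and making old ADP look like product. Urea and dialysis do not guarantee removal, and a tube without protein cannot reveal what remains. Above all, I need to extract protein that has never been given ATP.

1. I will extract some fresh stock first. I expect traces at most, but the evidence is too limited to borrow a correction, and traces matter if binding is low.
2. I will incubate protein with ATP, the same batch without ATP, ATP alone, and buffer alone, saving unseparated aliquots at the start and at intervals.
3. I will desalt the remainders identically, measure recovered protein, and extract everything in 80% methanol with labeled internal standards.
4. I will calibrate in a verified nucleotide-free matrix, since protein extract would bury the background in the intercept. Solvent injections will precede the no-ATP samples to exclude carryover. The chromatography must resolve ATP from ADP, because ATP fragments to ADP in the source.
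5. I will calculate each nucleotide in moles, using each sample's recovered monomer. Total occupancy is (protein with ATP − ATP alone)/monomer, and baseline occupancy is (protein without ATP − buffer)/monomer. I will report both and their difference, claiming added binding only if it exceeds replicate uncertainty.
6. For turnover, I will take the complete reaction's ADP formation rate from the unseparated aliquots, subtract the ATP-only and protein-only rates, and divide by monomer concentration. I will check it against phosphate release, a mock purification, and active-site mutants, each with its own baseline.

A negligible baseline needs no correction. A substantial one calls for ATP labeled differently from my standards, because subtraction misses exchange. Desalting makes these occupancies lower bounds, and rapid dissociation would send me to an equilibrium assay.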